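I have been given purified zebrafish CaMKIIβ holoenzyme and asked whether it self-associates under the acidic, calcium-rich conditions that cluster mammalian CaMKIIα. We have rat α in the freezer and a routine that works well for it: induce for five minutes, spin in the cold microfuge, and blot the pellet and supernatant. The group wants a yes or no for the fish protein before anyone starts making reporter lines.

I need an assay in which a "no" would mean something. Mammalian β clusters mostly stay suspended at 16,000 × g, probably because they are smaller or looser than α clusters. The fish protein could escape too, even while my α control pellets nicely.

So I will book the ultracentrifuge. First I will clear the stocks at 100,000 × g for 45 min at 4 °C to remove old aggregates. Then 0.5 µM kinase gets 5 min at room temperature in low-salt buffer, pH 6.4, with 2 mM CaCl2, 1 µM calmodulin, 1 mM ADP and 10 mM MgCl2. Controls get pH 7.4 and EGTA, without calcium, calmodulin or ADP.

The decisive step is spinning equal volumes at 100,000 × g for 30 min at 4 °C. I will report pellet/(pellet + supernatant) for both conditions, plus their ratio. The control accounts for free holoenzyme that comes down.

I cannot assume this force suits a fish ortholog, so duplicates go at 16,000 × g. An increase confined to the harder spin would suggest small or loose clusters.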